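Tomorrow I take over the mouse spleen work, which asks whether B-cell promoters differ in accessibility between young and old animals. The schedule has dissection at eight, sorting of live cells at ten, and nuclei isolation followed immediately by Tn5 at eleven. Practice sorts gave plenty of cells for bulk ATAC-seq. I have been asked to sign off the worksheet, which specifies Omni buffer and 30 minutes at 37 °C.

My reads will come from wherever Tn5 can reach DNA and insert adapters, so open promoters should appear as pile-ups around transcription start sites. How sharply they rise depends partly on the state of the chromatin during the reaction.

Had these cells been crosslinked with formaldehyde, I would consider 55 °C, which sharpens promoter signal in fixed nuclei at the price of extra mitochondrial reads. But ours go from a live sort to the enzyme within the hour. They are native, and the added heat would be expected to weaken enrichment. The worksheet stands at 37 °C.

I will use 20,000 nuclei per reaction, incubate for the stated half hour, purify straight away and amplify. Both age groups get identical conditions. For quality control, I will divide the aggregate start site peak by coverage 2 kb out, note the mitochondrial share and count nuclear reads in pooled peaks. If about a quarter of reads prove mitochondrial, I will need at least a third more than my nuclear target. I am signing it off unchanged.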